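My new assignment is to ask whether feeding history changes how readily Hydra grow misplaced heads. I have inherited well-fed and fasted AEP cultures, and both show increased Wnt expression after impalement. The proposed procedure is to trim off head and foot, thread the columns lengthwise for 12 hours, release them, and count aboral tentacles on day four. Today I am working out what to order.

I need Basel or 105, or both diets could score zero. AEP turns on Wnt genes just as they do, yet fails to make ectopic heads, so my expression data establish only a wound response. I must also amputate the oral half when the line comes out, since that regenerating end suppresses aboral heads even in responsive animals. AEP's failure is known only for transverse wounds, on slim evidence. I will pilot it beside Basel with the extra cut, then apply the diets to a stock that responds.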